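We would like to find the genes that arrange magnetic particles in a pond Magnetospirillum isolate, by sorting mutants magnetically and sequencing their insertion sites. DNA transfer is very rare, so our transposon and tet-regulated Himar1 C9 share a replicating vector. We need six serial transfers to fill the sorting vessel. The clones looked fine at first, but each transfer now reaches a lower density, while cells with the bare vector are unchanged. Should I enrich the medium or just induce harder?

Neither change addresses the likeliest problem, which is that the cells cannot carry your construct for six transfers. Even a repressed promoter makes some transposase, and that can cut up the donor or knock out vital genes. Losing a fraction p per generation leaves (1 − p)^g of the expected yield after g generations. For illustration, a 15% loss over 25 generations leaves under 2%.

First, remake the donor with the intermediate E137K enzyme by undoing C9's Q131R substitution. This is the priority. A healthy culture can be scaled up to compensate for less frequent transposition, which a collapsing one cannot.

Second, restrict translation as well as transcription by adding a riboswitch that functions in your isolate. Choose the cassette for minimal leak. Do not rely on this change alone, since C9 can remain unstable even with both controls.

Third, take the new clones through at least six uninduced transfers with antibiotic. Grow bare-vector, transposon-only and transposase-only strains in parallel. Doubly regulated E137K is stable and active in Chlamydia, but hosts differ for unknown reasons, and leak is only a suspected cause in yours. If only the complete donor declines, step down to Q131R alone or wild type, or weaken translation further.

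Fourth, split a small culture to test each inducer, both together and neither. Do not assume that the riboswitch ligand improves output.

Fifth, expand and induce under the best condition, keeping an untreated sample for sequencing too. Measure diversity as the number of different transposon-chromosome junctions, because plasmid reads can swamp the total. Work from several founders so that you can tell favoured target sites from early insertions inherited by a clone.

Finally, keep adding independent inductions to the pool until new sites become scarce even with ample reads. You can then begin magnetic sorting.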